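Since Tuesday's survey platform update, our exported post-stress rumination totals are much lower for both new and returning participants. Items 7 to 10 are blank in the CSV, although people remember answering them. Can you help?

Most likely the update changed how items 7 to 10 are stored or exported, and your scoring treats the blanks as zero. The answers may well be recoverable, so save copies of your exports and avoid editing the live survey yet.

Open one affected response in the platform itself. If the answers are there, export again with all fields included, trying both numeric values and choice text. Look for new columns at the far right, since changed question IDs can leave the old ones empty. If only the text export works, restore the numeric codes.

If the answers are missing there too, that page probably isn't saving. Submit a dummy response with known answers through the participant link to confirm, then rebuild those items in a copy of the survey. Ask the vendor today about recovery from logs or backups, and use paper until a test exports correctly.

For anything unrecoverable, score everyone on the remaining items, including those tested before Tuesday, and use the earlier data to check how closely that score tracks the full total. Similar means on those items before and after the update would also confirm that the drop is an artefact. Don't ask people to answer again from memory.

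Finally, make your scoring return a missing total when items are blank (in R, remove na.rm = TRUE).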